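A fly geneticist would naturally trust a result obtained with two different genetic switches, inserted at different chromosome sites. Yet if both contain the same piece of regulatory DNA, that piece can itself disturb the behaviour under study, for reasons still unknown. The artefact replicates beautifully.

Toxicologists can be similarly reassured when two video measures show airway cilia still moving, even though most of the tissue is dead. Both measures count the same pixel changes, possibly caused by debris. In each case, apparent corroboration comes from meeting one flaw twice.

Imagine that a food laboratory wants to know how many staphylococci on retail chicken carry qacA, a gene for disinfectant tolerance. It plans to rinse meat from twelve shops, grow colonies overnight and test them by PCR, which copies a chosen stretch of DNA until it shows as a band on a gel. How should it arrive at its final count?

Regrowing a colony and retesting is like moving the fly's switch: the vulnerable ingredient, PCR, comes along. Sequencing the band is like reanalysing the video. A few stray gene copies could satisfy both checks, making carriers seem commoner than they are.

Even a repeatable band with a perfect sequence cannot prove ownership, because traces at least a thousandfold below carrier levels can persist through five rounds of colony purification. The laboratory should use quantitative PCR to compare qacA with a single-copy gene such as tuf, calibrated against a verified carrier. It should count isolates with roughly one or more copies per genome, and settle doubtful cases by genome sequencing.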